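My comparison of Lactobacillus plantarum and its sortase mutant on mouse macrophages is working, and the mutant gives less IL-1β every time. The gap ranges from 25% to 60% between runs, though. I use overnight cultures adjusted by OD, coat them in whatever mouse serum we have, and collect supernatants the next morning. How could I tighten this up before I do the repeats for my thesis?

Standardize the serum first, since complement activity and antibodies vary between batches and affect uptake.

- Make one serum pool, freeze single-use aliquots at −80°C, and coat identically each time, say in 10% for 30 minutes at 37°C.
- Fix the culture time and plate every inoculum, because sortase mutants can clump differently and give different CFU per OD.
- Keep macrophage age, density, any priming and collection time constant. Adding gentamicin after an hour limits overnight growth and acidification.

Do one pilot, plating lysates of washed cells after an hour of gentamicin, since serum can affect each strain's uptake differently. If counts differ, include a comparison at matched intracellular loads. Then lock the protocol for at least three or four independent repeats, with both strains on the same plate. Analyze log-transformed values paired by run. Some spread will remain, and a difference in the same direction every time is already a good result.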